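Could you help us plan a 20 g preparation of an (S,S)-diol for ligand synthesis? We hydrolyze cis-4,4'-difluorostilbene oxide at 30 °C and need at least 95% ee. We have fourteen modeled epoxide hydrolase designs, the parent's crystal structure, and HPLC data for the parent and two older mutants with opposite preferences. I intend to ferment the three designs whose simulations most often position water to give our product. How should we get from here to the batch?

Reopen the choice of enzymes before booking the fermenter. With an aryl group on each epoxide carbon, counting well-positioned water molecules may identify the major product only about half the time. The decisive crowding and ring conjugation appear to develop as the new bond forms, which classical trajectories cannot show at any length. Choose by quantum chemical transition-state energies.

1. **Restore all fourteen candidates.** The counts justify no exclusions.
2. **Build active-site clusters.** Include epoxide, nucleophile, catalytic residues and pocket walls, totaling 300–350 atoms. Assign protonation from the mechanism, cap cuts with hydrogens and anchor selected edge atoms.
3. **Locate both pathways.** Use B3LYP-D3(BJ)/6-31G(d,p) for the bound reactant and each transition state, starting from several substrate poses.
4. **Refine the energies.** Compute frequencies, zero-point energies and SMD solvation (dielectric constant 4) at the same level. Apply both corrections to 6-311+G(2d,2p) single points.
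5. **Convert to selectivity.** Subtract the (S,S) transition-state energy from the (R,R) one to get ΔΔE, and use ee ≈ tanh(ΔΔE/2RT). Your specification requires a little over 9 kJ/mol.
6. **Calibrate before running the designs.** The method's track record is slim, so insist that it reproduce your three measured enzymes, including the reversal. Treat differences within their errors as ties.
7. **Inspect the geometries.** Look for collisions with side chains, contacts under about 2.7 Å between attacking oxygen and ring hydrogens, and attack angles far from 145°. Check whether the attacked carbon's ring has a near-zero dihedral with the epoxide C–C bond. No one feature should overrule the energies.
8. **Pick three.** Seek the largest positive gaps with manageable barriers above the reactant complex, since the batch must also reach completion.

An error of a few kJ/mol could put you below specification. Express those three at small scale, measure ee and conversion, and base the fermentation volume on the best qualifying enzyme's activity.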